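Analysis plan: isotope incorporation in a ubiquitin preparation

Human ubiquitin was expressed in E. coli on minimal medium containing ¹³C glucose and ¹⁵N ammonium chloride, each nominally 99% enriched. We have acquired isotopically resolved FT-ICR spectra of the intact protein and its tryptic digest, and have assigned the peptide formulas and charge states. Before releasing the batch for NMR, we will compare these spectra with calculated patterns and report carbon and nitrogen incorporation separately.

The usual first attempt would be to change the abundances in MATLAB's isotopicdist and leave its other defaults alone. Close to full labeling, this can displace calculated peaks by upwards of 5 ppm for peptides and 15 ppm for proteins, far exceeding the instrument's error. These sizes rest on little evidence and the cause is unconfirmed, so we will rely on neither a fixed offset nor a wider Fourier window.

1. We will calculate centroids directly with emass.

2. Before any fitting, we will calculate each fully labeled mass as the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. The 100% simulation must agree well within 1 ppm. At 99%, its mean mass must equal the sum of the abundance-weighted atomic masses.

3. We will compare calculated and measured positions. If calibration is sound, a gap of many ppm will prompt a review of the simulation first.

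4. We will search a grid of both enrichments, refining to steps of 0.1 percentage point. Large, intense peptides will take priority, because weak signals can converge falsely and small peptides constrain nitrogen poorly.

5. At each point, we will scale both patterns to a maximum of 100, match peaks within 1 ppm, and give unmatched simulated peaks an observed intensity of zero. We will minimize RMSE = √mean[(simulated − observed)²]. The carbon and nitrogen shifts differ by only 6.3 mDa, so a tolerance of 2–5 ppm would admit wrong combinations. If 1 ppm is unattainable, we will measure one enrichment independently and fit the other.

6. We will accept a compact minimum below about 10 that lies away from the grid edges.

7. The model assumes uniform labeling. If an envelope is broader than every simulation or has an excess low-mass tail, we will flag possible mixed enrichment and report a range.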